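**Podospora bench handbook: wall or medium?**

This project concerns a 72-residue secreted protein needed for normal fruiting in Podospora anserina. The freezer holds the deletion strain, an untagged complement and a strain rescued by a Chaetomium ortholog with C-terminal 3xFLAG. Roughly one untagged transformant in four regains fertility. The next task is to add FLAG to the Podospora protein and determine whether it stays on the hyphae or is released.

A quick image of the new fusion could show a perfectly plausible location for a protein that no longer works. Correct delivery does not prove activity, and neither does the Chaetomium strain. Orthologs that substitute for each other may differ at their ends, on their surfaces or in processing, enough for one tag to spare the first and wholly inactivate the second.

1. **Record every new protein, tag and site combination as untested.** Too little is known to predict failure from sequence identity. Important residues near the insertion are an extra warning.
2. **Clone alternatives in the same round.** Make the C-terminal 3xFLAG fusion, one with a shorter tag and one tagged after the signal peptide. This is the best protection against lost months, because all transformants of a dead construct share its defect.
3. **Keep the tagged Chaetomium complement growing.** It may turn out to be our only usable imaging strain.
4. **Pilot eleven transformants per construct.** This comes from n = ln(0.05)/ln(1 − p), rounded up, with our untagged rescue fraction p = 0.25. It gives an equally active fusion a 95% chance of rescuing at least once.
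5. **Count fruiting bodies.** Include wild type, deletion and untagged complement, so that partial recovery is distinguishable from full recovery. Expand only after seeing rescue.
6. **Blot for size and secretion.** This separates poor production from lost function. Several sterile transformants secreting intact fusion mean that it is time to redesign.
7. **Image a functional fusion.** If only the Chaetomium one qualifies, call it a surrogate in every legend, so readers know which protein they are seeing.
8. **Verify with untagged Podospora protein.** Blot wild-type medium, wall and intracellular fractions, since a surrogate could behave differently. An antibody recognizing only denatured protein will do. Run compartment markers and a rupture control, because leakage can mimic secretion.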